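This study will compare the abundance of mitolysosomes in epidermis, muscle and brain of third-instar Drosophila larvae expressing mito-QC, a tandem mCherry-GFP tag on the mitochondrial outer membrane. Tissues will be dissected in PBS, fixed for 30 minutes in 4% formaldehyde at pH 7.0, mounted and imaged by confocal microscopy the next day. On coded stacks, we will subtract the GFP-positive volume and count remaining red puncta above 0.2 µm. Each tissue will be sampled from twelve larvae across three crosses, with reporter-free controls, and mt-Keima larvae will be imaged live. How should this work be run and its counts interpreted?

The readout depends on lysosomes, at roughly pH 4.5 to 5, quenching GFP, whose pKa is near 6, while mCherry stays fluorescent and resists proteolysis. Delivery and degradation take roughly tens of minutes to hours, so a dissection lasting a few minutes should add little. Fixation collapses the pH gradient, but GFP that has been denatured or digested cannot recover. At pH 7.0, mitochondrial GFP retains roughly 90 percent of its brightness, preserving the contrast overnight in neutral mountant.

One concern is that red puncta could be aggregates or uneven reporter fluorescence. However, both fluorophores sit on one polypeptide, so aggregates outside acidic compartments should be green as well as red and be subtracted. Uneven expression also moves both channels together. A false punctum would need a severalfold local loss of GFP relative to adjacent mitochondria, which ordinary bleaching or maturation differences are unlikely to produce. Reporter-free larvae cover autofluorescence, and live mt-Keima independently tests whether matrix contents reach an acidic compartment.

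Resolution is a second consideration. The 0.2 µm cutoff is near the lateral limit, and axial resolution is roughly 0.6 to 0.8 µm, compared with mitolysosomes of roughly 0.5 to 2 µm. Most will be detected, although subtraction may clip small ones among densely packed muscle mitochondria. This could affect a narrow difference between tissues but is unlikely to create a severalfold one.

The work can proceed as planned, with prompt fixation, dark and cold storage, unsaturated images at comparable depths, and consistent threshold rules. Counts should be expressed per tissue volume and per mitochondrial volume for each larva. They can be read as steady-state mitolysosome abundance, particularly where mt-Keima gives the same tissue ranking. Because abundance reflects both formation and clearance, it does not by itself measure the rate of mitophagy.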